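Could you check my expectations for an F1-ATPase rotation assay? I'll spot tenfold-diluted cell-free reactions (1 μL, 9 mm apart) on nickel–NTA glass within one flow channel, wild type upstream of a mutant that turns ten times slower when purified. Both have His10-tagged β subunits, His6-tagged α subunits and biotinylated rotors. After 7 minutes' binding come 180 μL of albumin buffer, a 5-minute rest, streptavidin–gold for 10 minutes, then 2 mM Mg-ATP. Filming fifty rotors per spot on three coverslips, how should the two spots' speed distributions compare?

The main question is whether wild-type enzyme can reach the downstream spot and bind there. At roughly 10–100 nM after dilution, each droplet holds around 10¹⁰ molecules or more. Diffusion covers only about 0.2 mm in seven minutes, so it cannot bridge 9 mm, but much of the enzyme will remain unbound when washing begins.

That enzyme does pass over the mutant spot. However, 180 μL delivered over tens of seconds carries a microlitre plug past in roughly a second or less, against 420 seconds for the original binding. Capture proportional to time gives about 0.2% contamination, while diffusion-limited capture, scaling with its square root, gives up to about 5%. Dilution and already occupied sites lower both figures. Shifting the median materially would require tens of percent.

Release during the following fifteen minutes is a second route. A single His tag can dissociate, but each complex carries three His10 and three His6 tags, allowing several simultaneous attachments. Without imidazole or chelator, little should detach, and still less should rebind at the other spot.

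The remaining concern is a shared speed limit. ATP at 2 mM is near saturation for wild type and will not be appreciably depleted. Gold of about 40 nm adds little drag, although much larger particles would compress the difference.

The spots should therefore give two clearly separated distributions, with the mutant about ten times slower, comparing speeds between long pauses. Expect zero to perhaps two wild-type-like rotors per fifty in the mutant spot, and essentially no transfer upstream. Medians will preserve the tenfold difference.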